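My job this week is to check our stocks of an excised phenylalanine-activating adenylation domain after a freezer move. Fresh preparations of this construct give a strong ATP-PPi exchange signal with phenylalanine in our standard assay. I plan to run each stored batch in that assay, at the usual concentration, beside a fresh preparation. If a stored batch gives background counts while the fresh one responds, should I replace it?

Label reaches ATP when the domain forms its adenylate and then reverses the reaction. Some functional domains give no detectable exchange, which is why a blank from an uncharacterised domain calls for hydroxylamine trapping. But this construct exchanges strongly with this substrate under these very conditions. Its reaction therefore runs backwards, and fast enough for my assay to see. A stored batch that stays at background beside a responsive fresh one has lost activity. I'll run the standard exchange assay, subtract the no-substrate counts, and replace any batch that is blank.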